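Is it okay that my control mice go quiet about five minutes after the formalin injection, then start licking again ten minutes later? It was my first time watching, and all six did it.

Yes, that is the normal biphasic formalin response, and seeing it in all six suggests that your injections were consistent.

The first phase lasts about five minutes and comes from formalin directly activating nociceptors. The quiet spell, called the interphase, usually runs from about 5 to 15 minutes and partly reflects active inhibition of pain signaling. Licking then returns as the second phase, driven by continued nerve input, inflammation and spinal sensitization. It typically peaks at 20 to 30 minutes and fades by 45 to 60.

Carry on as you are, recording for 45 to 60 minutes and scoring time spent licking or biting the injected paw in five-minute bins. Report the two phases separately, for example as 0 to 5 and 15 to 45 minutes, because a treatment can change one and spare the other. Choose those windows before you compare groups, and score blind if you can.

If you don't already use one, an angled mirror behind or beneath the chamber makes scoring much easier when a mouse turns away.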